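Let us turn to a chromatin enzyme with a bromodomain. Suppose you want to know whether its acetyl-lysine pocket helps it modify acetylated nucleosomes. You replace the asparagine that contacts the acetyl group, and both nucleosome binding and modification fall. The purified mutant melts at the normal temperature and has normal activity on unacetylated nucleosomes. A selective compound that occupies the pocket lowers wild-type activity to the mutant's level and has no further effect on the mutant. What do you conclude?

You conclude that the pocket contributes, just as it appears to. We hesitate over such mutants when a damaged domain might be hindering the rest of the enzyme. Then we delete the domain alone, sparing its linkers, to see whether it is really needed. But this mutant is stable and catalytically sound, and blocking the pocket in the unmutated protein produces the same defect. Damage from the substitution cannot explain that. So use your point mutant, and report that acetyl-lysine recognition promotes modification of these nucleosomes under your assay conditions.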